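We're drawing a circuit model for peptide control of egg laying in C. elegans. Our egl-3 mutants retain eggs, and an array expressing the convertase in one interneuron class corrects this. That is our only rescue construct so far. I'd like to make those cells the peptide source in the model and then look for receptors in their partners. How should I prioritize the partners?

Verify the source first. A transgenic convertase can sometimes rescue from cells that don't make its substrate, perhaps by being secreted. Reports conflict, and rescue is often confined to particular neurons, so test this for egg laying.

Express EGL-3 at comparable levels in other neurons, intestine and muscle, scoring each against non-transgenic siblings. Most importantly, delete endogenous egl-3 in your interneurons and repeat their rescue at single copy. If deletion causes retention, the single copy rescues, and a reporter places the candidate peptide there, prioritize cells expressing its receptor.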